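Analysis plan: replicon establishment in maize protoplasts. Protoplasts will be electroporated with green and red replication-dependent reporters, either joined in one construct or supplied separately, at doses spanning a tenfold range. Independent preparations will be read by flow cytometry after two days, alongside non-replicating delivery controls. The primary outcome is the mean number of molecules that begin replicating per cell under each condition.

A cell lands in the double-positive quadrant when at least one molecule of each colour establishes a detectable lineage. Occupancy of that quadrant therefore depends on both founder number and colour share. Even joined reporters can found unequally, so the equal-share conversion could lose up to about half the true value and create a false difference between constructs.

We will export green-only (G), red-only (R) and double (B) counts for every sample. We will calculate λg = ln(1 + B/R) and λr = ln(1 + B/G), giving mean founders λ = λg + λr and green share p = λg/λ. Intervals will come from bootstrapping whole preparations. A sample with an empty single-colour quadrant will be reported as having no finite upper bound.

The model assumes independent Poisson founders and no transfer between cells. Because it fits any one sample exactly, validation will rest on comparisons across conditions. High co-expression in the controls, together with stable λ across constructs and doses, would argue against delivery being limiting.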